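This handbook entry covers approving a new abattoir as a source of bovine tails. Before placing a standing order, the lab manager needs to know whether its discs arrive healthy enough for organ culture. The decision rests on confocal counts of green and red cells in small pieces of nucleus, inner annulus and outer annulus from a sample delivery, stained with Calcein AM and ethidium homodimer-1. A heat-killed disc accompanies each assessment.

1. Pretreat all pieces with Collagenase P (1 mg/mL, 1 hour, 37°C) before staining. Otherwise calcein can miss living outer annulus cells while ethidium marks dead ones, and a good delivery scores a few percent instead of about 90%.
2. Process known fresh tissue from every region alongside. Killed tissue has no living cells to miss, so it cannot expose this failure.
3. Judge the supplier only when each fresh region exceeds roughly 85% and killed tissue approaches zero. Low fresh annulus means dye penetration needs troubleshooting first.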